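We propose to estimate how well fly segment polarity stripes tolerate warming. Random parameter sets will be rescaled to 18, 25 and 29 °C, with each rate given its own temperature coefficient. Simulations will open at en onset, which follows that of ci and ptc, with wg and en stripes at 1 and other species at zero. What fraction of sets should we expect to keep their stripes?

Scaling all rates together would merely change the clock, but your separate coefficients avoid that. My concern is that regulators which precede the opening stage are missing from it. Any network with several attractors can be knocked into the wrong one by the surge that follows such an omission.

In your runs, WG is available immediately, whereas CN, which restrains en, must wait for ci transcription, translation and cleavage. Ectopic en can become established in the interval. Expect low fractions, perhaps under one percent, depending on your ranges. A temperature trend could also reflect changes in that interval, which you would misread as changes in stripe stability.

The zeros for ci, ptc and their proteins are a costly simplification, and replacing them can raise success around sixfold. Please calculate the steady state of ci, CI, CN, ptc and PTC for every parameter set at every temperature, in one cell lacking EN and HH. Use root finding from several guesses, as this subnetwork can oscillate. Assign the result to all cells except the en stripe, and report both starts on the same sets at each temperature.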